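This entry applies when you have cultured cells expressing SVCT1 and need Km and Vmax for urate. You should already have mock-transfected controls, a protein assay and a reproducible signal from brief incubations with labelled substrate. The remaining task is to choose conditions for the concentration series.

1. Plan on pH 10, because the necessary millimolar urate dissolves poorly at neutrality. Expect roughly full five-minute activity. Discounting for dianion formation and alkaline stress can underestimate SVCT1 uptake more than twofold.
2. Confirm linear uptake over five minutes, since tolerance of long exposures is not established.
3. Compare 10 µM labelled urate at pH 7.4 and pH 10 in sodium-matched Krebs–Ringer buffer. Use 20 mM CAPS for pH 10; it barely buffers at 7.4. This check matters because the evidence is limited and modest changes remain possible.
4. Divide counts per milligram per minute by medium counts per microlitre to obtain clearance. Subtract each buffer's mock value to isolate SVCT1, then calculate the alkaline-to-neutral ratio and its confidence interval.
5. If the ratio is near one and cells are intact, measure up to 1.5 mM at pH 10. Otherwise, report neutral clearance over the soluble range.
6. Multiply clearance by concentration and fit v = Vmax × S/(Km + S). Label both constants as pH 10 values, because matching tracer uptake establishes only a similar Vmax/Km.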